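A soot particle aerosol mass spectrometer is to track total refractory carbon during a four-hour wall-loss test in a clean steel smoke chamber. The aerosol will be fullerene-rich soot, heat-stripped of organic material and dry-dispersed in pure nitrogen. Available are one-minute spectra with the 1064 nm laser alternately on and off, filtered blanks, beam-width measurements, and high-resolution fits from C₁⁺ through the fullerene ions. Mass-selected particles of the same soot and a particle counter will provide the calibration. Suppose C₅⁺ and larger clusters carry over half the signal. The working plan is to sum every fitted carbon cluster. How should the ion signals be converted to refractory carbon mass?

With over half the signal in C₅⁺ and larger ions, a conversion based only on small clusters would discard much of the measurement. Borrowing a sensitivity from ordinary carbon black would also be doubtful, because its fragmentation differs. Here, though, the calibrant is the same soot, so its unusual cluster distribution is built into the response.

Could the sum include carbon that is not refractory? Organic coatings can contribute to small carbon ions, but this material has been heat-stripped and dispersed dry into nitrogen in a clean steel chamber. There is no evident source of condensable material or oxidant to change that over four hours. High-resolution fitting separates most neighbouring ions, and filtered blanks supply the background.

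What if the calibration looks excellent and the decay rate is still wrong? The likeliest route is a change in sensitivity as coagulation and size-dependent losses alter the particles, changing how much of the particle beam crosses the laser. That would masquerade as extra or reduced wall loss. But the available beam-width measurements address precisely this overlap, and without coatings there is little reason to expect substantial restructuring.

Might some fullerenes evaporate on a heated vaporiser, if one is fitted? They could, and the laser-off spectra would show it. They are nevertheless part of the soot mass being calibrated and tracked, so treating calibration and chamber spectra identically accounts for their contribution. It gives no reason to drop the large clusters.

I would keep the full sum. Add the blank-corrected, laser-on ion rates from C₁⁺ through the fullerenes. Obtain the calibration mass concentration by multiplying the selected mass per particle by the counted number concentration, and fit that same ion sum against it. Divide each chamber sum by the resulting slope, at the same inlet flow and laser settings. Because that slope already includes ionisation, transmission and collection for this soot, the result is refractory carbon mass concentration without a separate fullerene correction.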